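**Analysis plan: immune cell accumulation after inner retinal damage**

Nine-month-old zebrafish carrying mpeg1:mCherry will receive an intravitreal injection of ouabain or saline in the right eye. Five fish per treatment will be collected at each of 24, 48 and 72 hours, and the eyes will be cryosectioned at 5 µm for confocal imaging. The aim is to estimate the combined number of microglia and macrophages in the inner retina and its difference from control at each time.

The primary outcome will be L-plastin-positive cells per 100 µm, irrespective of mCherry. Although the reporter covers essentially all leukocytes in control retina, many macrophage-like cells lack it soon after lesioning. Making it an inclusion criterion would therefore shrink the estimated injury effect.

Four non-adjacent sections per fish will be immunostained for L-plastin and counterstained with DAPI. A blinded scorer will count intact nuclei within stained cytoplasm, excluding engulfed pyknotic nuclei. Density will equal 100 × count / length in µm along the base of the outer nuclear layer, and treatments will be compared using fish means.

At every time point, adjacent sections will undergo Mpx and H&E staining. Counts will be interpreted as microglia plus macrophages only if neutrophils are rare and irregular, vacuolated, debris-containing cells predominate. Failing that, we will subtract neutrophil density or report total leukocytes. These checks do not establish lineage or exclude lymphocytes.

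Because existing evidence is sparse, we will also report the fraction missed at each time, defined as 1 − (double-positive cells / L-plastin-positive cells).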